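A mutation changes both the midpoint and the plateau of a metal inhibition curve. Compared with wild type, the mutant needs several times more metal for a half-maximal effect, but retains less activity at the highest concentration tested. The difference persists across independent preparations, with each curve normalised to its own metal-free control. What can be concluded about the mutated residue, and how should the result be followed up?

The residue influences both the apparent potency and the extent of inhibition, but this does not establish that it binds the metal. Weaker binding alone would shift the midpoint and leave the plateau unchanged. Provided the lower activity represents a true plateau, there are three main explanations:

- The mutation alters the coupling between binding and function. Changing a conformational equilibrium or rate-limiting step can weaken apparent binding while making the metal-bound protein less active. Altered metal-free kinetics would support this.
- The mutation damages a high-affinity, partially inhibitory site, leaving a weaker site that inhibits more completely. Look for a second phase in wild type at higher concentrations.
- The mutant is less stable, and high metal concentrations inactivate it. Expect inhibition that deepens with time and reverses poorly.

Check the raw activities first, because normalisation can hide a reproducible background error, especially if the mutant is much less active. Subtract matched blanks at each metal concentration.

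Then run both proteins together at 10 to 12 concentrations in half-log steps, extending to about 100 times the mutant midpoint if solubility allows. Use initial rates, matched pH and buffer, and the same substrate concentration relative to each protein's Km. Keep protein concentrations similar, and avoid phosphate, DTT and albumin, which can lower free metal. Fit at least three preparations separately, compare log IC50 and plateau with confidence intervals, and try a two-site model only if the curves justify it. Alongside this, vary the preincubation time and test recovery after washout or chelation.

If the effect is reversible and saturable, compare alanine with a conservative substitution, and mutate neighbouring candidate ligands singly and in combination. If alanine behaves like wild type, doubt that the residue is a ligand even if other substitutions shift the curve, since lysine can act at a distance and cysteine can create a new metal contact. The evidence on this is mixed, and some sites tolerate losing a ligand, so check directly. Calorimetry can test whether binding itself has changed, while a metal-bound structure gives the best evidence of direct coordination. If the curve never levels off, report residual activity at a stated concentration and treat the fitted midpoint as provisional.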